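To measure how quickly a cell recycles its contents, microscopists block digestion and count the fluorescent packages that pile up. Long exposures, however, can change the spot count even in mutants unable to recycle, possibly by disturbing other processes. Any extra spots get scored as recycling.

Pharmacologists follow inhibition of the division enzyme CDK4 through the decline of proliferation proteins. At high doses some rebound, probably because the drug reaches related enzymes and halts cells at a stage rich in those proteins. Each readout answers to more than the process the drug was chosen for.

**Exercise.**

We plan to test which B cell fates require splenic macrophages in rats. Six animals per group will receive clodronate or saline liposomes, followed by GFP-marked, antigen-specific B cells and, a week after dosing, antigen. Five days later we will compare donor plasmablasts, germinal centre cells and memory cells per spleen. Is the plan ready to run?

**Solution.** The design equates everything a drug does with the absence of its target. Wherever a second route leads to the same readout, its contribution is misassigned. Cells per spleen, like spots or protein levels, have two inputs: the size of the B cell pool and the fraction responding. A threefold smaller pool could make all three fates appear macrophage-dependent.

In mice, clodronate can profoundly shrink that pool, for unknown reasons and not in every laboratory's hands. In rats this is a suspicion, so add a bead count of total splenic B cells and report it by treatment. Keep CD138-positive plasmablasts in that total even when their B cell markers are dim.

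If the pool contracts, express each donor subset as a percentage of B cells in the same spleen. Add unimmunized recipients to both arms, and keep this normalization if their donor frequencies match. If their absolute donor numbers match instead, keep the counts.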